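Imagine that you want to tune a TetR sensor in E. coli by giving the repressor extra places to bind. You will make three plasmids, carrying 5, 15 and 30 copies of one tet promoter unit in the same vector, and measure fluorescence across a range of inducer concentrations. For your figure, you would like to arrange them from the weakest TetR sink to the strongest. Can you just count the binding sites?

Yes, you can. Counting would mislead you if you mixed designs, because in E. coli a row of bare TetR operators is a stronger decoy than the same number sitting in intact promoters. But look at these plasmids. They share a repeat unit and a vector, and only the length changes. So multiply repeats by operators per repeat by plasmid copy number, and let the empty vector be your zero. Remember that the strongest sink need not make the best sensor, since extra sites raise leak. Go ahead and order your figure by site count.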